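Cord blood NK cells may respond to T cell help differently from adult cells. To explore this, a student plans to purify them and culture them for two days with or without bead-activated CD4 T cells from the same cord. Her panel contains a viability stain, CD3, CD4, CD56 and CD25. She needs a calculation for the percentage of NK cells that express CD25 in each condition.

The calculation needs a denominator that means the same thing in both wells, so begin with what happens in each.

An NK cell cultured alone stays CD3-negative. Among activated T cells, it can collect CD3 during brief contacts and may also become CD4-dim. Excluding these markers therefore removes real NK cells from the mixed well, sometimes a third or more. Using CD56 alone would admit some T cells.

Of N real NK cells, let a fraction f be excluded. Let R and E be the CD25-positive proportions among retained and excluded cells. The positive cells number N(1 − f)R + NfE, so the true proportion is (1 − f)R + fE. The conventional gate reports R, giving an error of f(R − E).

Contact also activates NK cells, so E probably exceeds R and the response is understated. Recovering all N cells requires a mark applied before they meet T cells, which leads to these steps.

1. Verify NK purity, since any contaminant will be marked too.
2. Label with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash well. Reserve the FITC channel for it.
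3. Use this batch in both conditions. Also culture unlabelled T cells alone, and unlabelled NK cells to test for dye effects.
4. Separate conjugates with EDTA and pipetting, then stain.
5. Take live CFSE-positive singlets as N, keeping CD3-positive and CD4-dim cells. Confirm CD56 expression, a nearly empty gate in T-only wells, and clear dye separation despite any division.
6. Inspect CD3-positive events for the broad pulses and bright CD4 that suggest conjugates.
7. Divide the CD25-positive count by N and multiply by 100.

Transfer is documented in few donors, and its effect on activation readouts is inferred. She should calculate f and f(R − E) for every cord to learn how much it matters in her material.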